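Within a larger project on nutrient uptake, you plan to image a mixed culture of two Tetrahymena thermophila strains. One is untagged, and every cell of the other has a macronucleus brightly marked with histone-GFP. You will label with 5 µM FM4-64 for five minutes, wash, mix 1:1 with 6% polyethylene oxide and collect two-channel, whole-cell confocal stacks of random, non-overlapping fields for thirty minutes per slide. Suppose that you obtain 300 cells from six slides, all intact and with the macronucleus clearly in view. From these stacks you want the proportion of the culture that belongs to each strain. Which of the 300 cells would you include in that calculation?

A cell belongs in this count if it was sampled fairly and its strain can be read correctly, so it helps to ask what could upset either condition.

Time on the slide is the first candidate. Over thirty minutes, FM4-64 moves from the surface into internal membranes, and cells held in viscous polymer may change their feeding. That would matter for an uptake measurement. Strain identity, however, is read from histone-GFP bound in chromatin, which will persist throughout. All the cells are intact, so late fields are as informative as early ones.

Next, consider whether one strain could pass for the other. Food vacuoles can autofluoresce, and a little dye signal might reach the green channel, but cytoplasmic spots do not resemble a large, bright macronucleus. A tagged cell could look untagged if its nucleus were missed, yet these are whole-cell stacks with every macronucleus in view. Every cell of the tagged strain is bright, and fresh fields receive little prior illumination, so bleaching should not erase the distinction. A dark macronucleus therefore identifies an untagged cell, however much FM4-64 it took up.

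Finally, think about sampling. Both strains go through the same wash and mounting together, and random fields prevent you from favouring green cells. The polymer slows swimming and the fields do not overlap, so repeat counting should be rare. Selecting cells by dye brightness could actually introduce bias, because the strains may differ in uptake. What remains is ordinary counting error, with a standard error of at most about three percentage points.

Include all 300 cells. Divide the number with a GFP-marked macronucleus by 300, and assign the remainder to the untagged strain. I am confident that no exclusions are needed.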